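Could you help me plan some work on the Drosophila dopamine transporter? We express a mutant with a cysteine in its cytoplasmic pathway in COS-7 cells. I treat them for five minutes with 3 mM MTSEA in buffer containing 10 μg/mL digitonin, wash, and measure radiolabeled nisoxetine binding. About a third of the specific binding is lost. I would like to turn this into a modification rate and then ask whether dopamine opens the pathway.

First find out whether digitonin is setting the size of that loss. Inhibition is the fraction of transporters modified multiplied by the fractional effect of modification. You may have weakened every transporter, or inactivated a third and missed the rest. Although MTSEA is called permeant, even millimolar amounts can fail to modify an inward-facing cysteine in poorly permeabilized cells.

1. Keep binding as your readout, since uptake collapses in leaky cells. Subtract the counts remaining with excess unlabeled inhibitor.

2. Cross a digitonin series, such as 0, 10, 15, 25, 35 and 50 μg/mL, with MTSEA from 1 μM to 5 mM. Treat for five minutes, wash, and assay. Normalize each curve to cells given the same digitonin without MTSEA. This grid matters most, because better access can turn modest inhibition into complete inhibition.

3. Select the lowest digitonin dose that gives maximal inhibition, and confirm that detergent alone leaves most specific binding while nearly eliminating dopamine uptake. Evidence for any particular dose is narrow, so rely on your own grid. Consider a true partial effect only if inhibition levels off with both detergent and reagent.

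4. Run the parent construct without the cysteine at that dose. Some inhibition is tolerable if its reaction is far slower, for example by a hundredfold.

5. Calculate k = ln(2)/(t × IC50), with t = 300 seconds and IC50 in molar units. A rate taken from your present conditions could mostly describe reagent entry.

6. Repeat the MTSEA curve with and without dopamine in NaCl buffer. Include dopamine only during modification, then wash all samples into the same binding buffer.

Faster modification with dopamine would suggest a more open cytoplasmic pathway. The loss of binding itself does not show that this residue touches either dopamine or nisoxetine.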